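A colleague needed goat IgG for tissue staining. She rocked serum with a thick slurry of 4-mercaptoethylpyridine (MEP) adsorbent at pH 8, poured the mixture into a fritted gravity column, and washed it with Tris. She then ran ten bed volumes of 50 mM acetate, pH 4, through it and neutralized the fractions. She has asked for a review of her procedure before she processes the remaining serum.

Her procedure is sound. Dilute acetate can fall short when MEP particles are eluted as a concentrated suspension, where stronger acetate may recover more than extra acidity does, at the expense of purity. Her slurry, though, was used only for binding. During elution, fresh buffer flowed through a settled bed and swept the freed IgG away. She should keep the same eluent for the remaining serum. Findings with MEP are not uniform across laboratories, so she should compare eluted with bound IgG by immunoassay as her routine check.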